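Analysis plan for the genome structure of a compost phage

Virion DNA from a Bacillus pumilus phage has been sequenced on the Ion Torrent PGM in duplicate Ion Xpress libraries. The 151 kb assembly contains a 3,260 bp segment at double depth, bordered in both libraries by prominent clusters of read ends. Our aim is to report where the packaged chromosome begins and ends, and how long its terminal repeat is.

We will treat both borders as approximate and 3,260 bp as a likely minimum. Loss of terminal DNA moves clusters and coverage inward alike, even in duplicates, so either terminus could lie roughly 75 bp further out. Because that estimate is weakly established, we will apply no correction.

Each end will instead be determined by run-off Sanger sequencing of virion DNA, using an outward primer 150–250 bp inside the repeat. The base preceding the untemplated A, where signal roughly halves, will define that terminus. The final length will require both confirmations.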